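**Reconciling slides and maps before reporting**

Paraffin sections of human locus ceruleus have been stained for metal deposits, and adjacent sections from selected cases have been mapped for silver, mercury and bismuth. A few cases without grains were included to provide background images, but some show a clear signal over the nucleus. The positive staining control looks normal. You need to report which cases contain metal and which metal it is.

**Likely cause:** The metal is probably in a form that autometallography cannot develop. Laser ablation ICP-MS detects it anyway, despite its poorer detection limit. This can affect half or more of grain-free cases in this nucleus, with silver the usual element. The rate is uncertain, and proving the form requires speciation analysis.

**Remedy:**

1. Map all the cases you left out. This matters most, because selection by staining lowers the count of metal-bearing cases.
2. Reset thresholds using blanks and surrounding tissue, since grain-free cases cannot be assumed empty.
3. Make sure that signal follows the anatomy. Test questionable silver against silver-109 and processing blanks.
4. List double-positive, map-only, stain-only and double-negative cases, and work out what share of your negative stains had positive maps. Retain stain-only cases, which probably hold deposits too small for ablation.
5. In double-positive cases, treat mapped elements as possible sources of the grains. Remove silver from an adjacent section with potassium cyanide, following your safety protocol, and restain. Assign grains to silver only if they are lost.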